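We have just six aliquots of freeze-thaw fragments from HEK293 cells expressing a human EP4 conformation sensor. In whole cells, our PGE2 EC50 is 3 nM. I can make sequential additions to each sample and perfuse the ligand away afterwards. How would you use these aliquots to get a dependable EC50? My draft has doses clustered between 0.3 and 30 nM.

Move your doses up, with a working guess of 30 to 90 nM for the EC50. EP4 can lose 10- to 30-fold in affinity when cells are fragmented. A direct sensor will register that loss, and keeping the buffer the same will not prevent it, so your draft may end at or below the midpoint.

Spend one aliquot finding the range. Apply 30 nM, let the signal settle, then apply 3 µM, followed by 10 µM to verify saturation. Call the first response divided by the maximum f. For a Hill slope of one, EC50 = 30 nM × (1 − f)/f. For example, an f of 0.25 would imply 90 nM.

Use four aliquots for full curves, with eight half-log doses from 1 nM to 3 µM, recentred if necessary. On the last, fit an exponential to agonist washout. Faster decay than in whole cells would support weaker binding.

Because groups disagree about this effect, repeat the whole-cell measurements in parallel and establish your own ratio before quoting one.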